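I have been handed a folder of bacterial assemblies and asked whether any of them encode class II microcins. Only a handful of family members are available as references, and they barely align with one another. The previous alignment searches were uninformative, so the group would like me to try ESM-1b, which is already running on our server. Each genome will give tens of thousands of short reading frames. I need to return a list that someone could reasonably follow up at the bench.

What stands out is the size of the background: one true peptide must outrank tens of thousands of unrelated ORFs. That makes the distance metric my main decision. I would normally reach for cosine, but at this scale it can miss a family member whichever reference I use. Perhaps discarding vector length lets too many strangers look close, though that remains a guess.

So I will use Manhattan distance, adding up |qᵢ − xᵢ| over all dimensions of query q and ORF x, with the lowest total ranked first. Euclidean would be a fine substitute. I must watch for library code that rescales vectors to length one, because that turns Euclidean ranking straight back into cosine ranking.

For inputs, I want every ORF from 30 to 150 residues in all six frames, as annotation may have dropped the very gene I need. I will embed these and the full-length references, take the mean across residues, and store the vectors untouched.

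How will I know it works? The evidence behind this choice is slim, and it has not held uniformly across labs. I will take whole genomes with known microcins and require the references to find one another among the five best hits, leaving out self-matches. A few hundred decoys would be too easy. Standardization or a different metric gets in only by matching or beating that performance.

Then I will graph the closest 50 distances per reference, looking for ORFs that keep landing first or second with a gap after them. I expect plenty of impostors, possibly a majority. Each candidate gets checked for a 15–18-residue double-glycine-type leader, hydrophobic positions −4, −7 and −12 relative to cleavage, roughly 12–26% glycine, and neighboring genes for a peptidase-containing ABC exporter and membrane fusion protein.

For genomes without candidates, I will write "not detected" only if this exact pipeline passed the control. I will also hunt for the exporter separately, since finding it would send me back for another look.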